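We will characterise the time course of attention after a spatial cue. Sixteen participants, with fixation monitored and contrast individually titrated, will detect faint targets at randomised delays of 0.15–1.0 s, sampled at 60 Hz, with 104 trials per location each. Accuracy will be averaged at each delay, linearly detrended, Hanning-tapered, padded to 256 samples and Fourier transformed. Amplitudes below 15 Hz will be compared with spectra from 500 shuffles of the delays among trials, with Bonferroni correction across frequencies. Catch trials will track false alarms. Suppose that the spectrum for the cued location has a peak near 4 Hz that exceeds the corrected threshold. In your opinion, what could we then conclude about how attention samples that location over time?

You could conclude that accuracy at the cued location varies with delay beyond a linear trend, but not that attention samples it rhythmically at 4 Hz.

The difficulty is the null hypothesis. Shuffling delays removes all temporal structure, including smooth changes that never repeat, and gives an approximately flat noise spectrum. A cue can readily produce a transient benefit followed by a dip and recovery, which concentrates power at low frequencies. Linear detrending suppresses the very lowest of these, so the remainder can form a peak at a few hertz that exceeds the shuffled threshold. Your window contains only about 3.4 cycles at 4 Hz, making the two explanations hard to separate. Padding adds no resolution, and Bonferroni correction cannot repair an unsuitable null.

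Test the peak against a background that preserves non-rhythmic structure, such as surrogates from a fitted AR(1) model, and check by simulation that plausible single transients do not pass. A peak that survives, ideally replicated with a longer delay range, would support rhythmic sampling.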